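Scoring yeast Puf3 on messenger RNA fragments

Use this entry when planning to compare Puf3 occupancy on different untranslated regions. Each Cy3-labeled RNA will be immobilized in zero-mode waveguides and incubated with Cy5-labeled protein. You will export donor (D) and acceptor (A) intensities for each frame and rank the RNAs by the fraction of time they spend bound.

1. Look for acceptor wandering over a flat donor. It inflates FRET and can fool a midpoint cutoff. It occurs with E. coli S15, so check for it with Puf3.
2. Mask donor blinks and bleaching, which can resemble binding drops.
3. In affected traces, calculate M = A × (D − D0)², trying the upper donor plateau's median as D0. This makes a call depend on a donor drop. M works for S15 at FRET near 0.5, but is neither established for Puf3 nor shown to beat manual adjustment.
4. Set one threshold per trace, above noise. Try one eighth to one quarter of bound M where stray signal is weakest, which corresponds by calculation to half-occupied frames.
5. Confirm opposing steps at event boundaries, since binding moves both channels.
6. Run a donor-labeled nonbinding RNA mutant with the working concentration of labeled Puf3. If M calls events, recheck blinks, D0 and the threshold.
7. Compare M with midpoint scoring, including the waviest traces. Keep the midpoint if they agree, and adopt M if midpoint calls lack donor drops.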